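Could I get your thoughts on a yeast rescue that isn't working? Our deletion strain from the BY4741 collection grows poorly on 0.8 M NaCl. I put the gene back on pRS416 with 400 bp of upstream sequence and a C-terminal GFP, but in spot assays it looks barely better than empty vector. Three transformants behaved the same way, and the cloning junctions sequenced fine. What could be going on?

My first suspect is the GFP, which can disrupt function even when it fluoresces. Next is poor expression from a short promoter or missing terminator. Fix both by cloning the untagged gene with up to 1 kb upstream and 300 bp downstream. Sequence the whole plasmid, since junction reads miss internal mutations.

Otherwise, the salt sensitivity may come from a secondary mutation or an effect on a neighboring gene. Confirm the deletion by PCR and check for overlapping genes.

Spot both constructs on SC without uracil, with and without salt, alongside mutant and BY4741 carrying empty vector. If untagged also fails, remake the deletion in fresh BY4741. Losing the phenotype implicates the collection strain's background, while keeping it makes the neighbor worth testing.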